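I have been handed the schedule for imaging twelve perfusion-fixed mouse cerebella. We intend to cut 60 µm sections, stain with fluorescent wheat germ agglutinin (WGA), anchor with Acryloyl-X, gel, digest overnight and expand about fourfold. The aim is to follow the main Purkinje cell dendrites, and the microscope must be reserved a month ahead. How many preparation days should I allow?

Before counting days, I notice that something we need at the end has to sit through a protease aimed at something else. Such treatments carry off whatever is lightly held, and the loss is easily blamed on the specimen. Heart tissue cultures offer an example: harvesting cells with an enzyme probably strips the dish's adhesive coating too, so later yields in serum-free medium can collapse and the tissue looks spent.

Our vulnerable layer is the stain. If it leaves, I could spend the whole booking on dim gels and blame the perfusions. WGA can be retained badly despite staining brightly, apparently because Acryloyl-X needs amines and this lectin has few lysines. Experience with antibodies won't predict it.

I'll therefore schedule biotinylated WGA overnight, initially at 10 µg/mL, and a second night in 15 µg/mL acrylamide-modified streptavidin, which will polymerize into the gel. After digestion and protease washout, another night goes to 1 µM biotin-coupled fluorophore. That adds two nights, plus washes. Not every lab sees the same loss, so before reserving I'll expand a pilot alongside fluorescent-WGA and no-WGA sections, and take the final timings from that.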